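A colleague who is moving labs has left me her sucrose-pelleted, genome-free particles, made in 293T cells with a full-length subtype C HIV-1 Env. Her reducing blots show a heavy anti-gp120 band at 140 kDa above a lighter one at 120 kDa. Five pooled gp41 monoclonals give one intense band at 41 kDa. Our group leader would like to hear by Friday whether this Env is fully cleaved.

That intense band only tells me that some Env was cut. All five antibodies could be missing gp160, and 140 kDa is a plausible position for it. If the heavy band is precursor, as I will assume for now, "fully cleaved" would misdescribe most of the signal.

The key reagent is an antibody to the membrane-proximal external region. Subtype C often lacks the 2F5 epitope, so I must read our sequence before choosing between 2F5 at 2 µg/ml and an alternative such as 4E10. I need Env-free particles and a comparable load of known gp160 alongside. Specific staining at 140 but not 120 kDa counts even if faint. If the gp160 control fails, a blank is meaningless.

I will also digest to completion with PNGase F. Anti-gp120 products around 60 and 90 kDa would indicate a mixture, while convergence at 60 would favor glycoforms. GNA lectin preferring the upper band would add support.

Little is known about how widely pools fail this way, so until I have checked, my answer is "gp120 plus putative gp160."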